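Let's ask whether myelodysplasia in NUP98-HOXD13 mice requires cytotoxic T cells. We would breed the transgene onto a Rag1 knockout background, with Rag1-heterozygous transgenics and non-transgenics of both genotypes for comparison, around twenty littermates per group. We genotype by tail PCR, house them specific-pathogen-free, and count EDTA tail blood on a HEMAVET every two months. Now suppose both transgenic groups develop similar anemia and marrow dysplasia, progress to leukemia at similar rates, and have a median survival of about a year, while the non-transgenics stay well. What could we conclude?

We need the knockout to remove cytotoxic T cells, and our measurements to report disease fairly in both groups.

Could some T cells leak through? That happens with scid mice and hypomorphic Rag alleles, but a Rag1 null cannot assemble antigen receptors. We would need enough escapees to sustain disease at its full rate, which is implausible. Flow cytometry can confirm their absence and check our tail PCR assignments. The knockout also removes B, helper and regulatory T cells, so opposing effects could cancel, but that cannot rescue a requirement for cells that are absent.

What about the blood handling? Tail sampling can clump platelets, excess EDTA can shrink red cells, and the HEMAVET can misclassify blasts. Small bleeds two months apart won't cause sustained anemia, however, and our healthy non-transgenics undergo the same procedures. None of this produces marrow dysplasia or fatal leukemia. We should simply compare neutrophils rather than total white cells, since Rag1 loss itself lowers lymphocyte counts.

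Finally, could infection kill the immunodeficient mice and mimic similar survival? It would need to cause substantial mortality, yet our non-transgenic knockouts stay well in the same housing, and the transgenics have matching marrow disease.

We can conclude that cytotoxic T cells, and mature B and T cells generally, are not required for myelodysplasia or leukemic progression in this model. That fits a defect intrinsic to the transgenic blood-forming cells. Twenty per group leaves room for modest effects on timing, and we haven't excluded roles for NK cells, innate inflammation, or T cells in some human MDS.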